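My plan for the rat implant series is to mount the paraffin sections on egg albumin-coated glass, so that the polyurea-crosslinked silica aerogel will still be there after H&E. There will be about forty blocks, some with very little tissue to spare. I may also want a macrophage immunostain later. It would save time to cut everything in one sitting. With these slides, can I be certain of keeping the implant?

I have good reason to choose albumin. In 5 µm paraffin sections of rat tissue, this aerogel readily comes away early in H&E on poly-L-lysine, silane and Superfrost, because it adheres too weakly to them. On egg albumin it stays through staining and coverslipping. Still, a coating cannot hold a piece that never reached the slide, and I should see it work at my own bench before spending scarce tissue.

I will start with a generous block that has aerogel plainly exposed at the face. I will cut at 5 µm, allowing several attempts, since the material is hard. Then I will lay several sections alternately on albumin and on our everyday slides.

Both sets will dry together. Before dewaxing, I will examine each section and note whether the implant is present. They will then share one staining rack, so that handling cannot explain any difference, and I will examine them again under their coverslips.

If the implant is already missing at the first inspection, I need to fix my cutting or transfer. If it lasts only on albumin, I proceed as planned. If it lasts on both, our everyday slides would also serve. If it comes off both, albumin alone is not enough in my setup, and I leave the small blocks uncut until I can retain it.

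Success with H&E would not tell me that the aerogel survives immunostaining, so the macrophage protocol gets its own run of this check. So does any move to frozen sections or another thickness.

If a study slide later shows a vacancy, I will recut onto albumin. If the block is exhausted, I will mark the implant area and any damaged boundary as not assessable, with no degradation score. I will book a pilot day first and cut the forty once it passes.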